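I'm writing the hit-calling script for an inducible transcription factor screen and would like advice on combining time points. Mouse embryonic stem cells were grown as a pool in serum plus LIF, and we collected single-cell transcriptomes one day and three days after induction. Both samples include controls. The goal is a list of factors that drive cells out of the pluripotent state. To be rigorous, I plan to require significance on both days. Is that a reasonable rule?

That rule would discard some of your strongest factors. Treat day 1 as the primary screen, and use day 3 to add slower ones.

Strong factors alter the transcriptome within the first day. Their cells then become scarce because they divide slowly and die more often than their undifferentiated neighbors. Losing significance on day 3 may therefore just mean that few cells were left to test.

Analyze each day against its own controls. After excluding the screened factors' genes, calculate about 50 principal components. Give each cell the score (d − mean)/SD, where d is its distance to the control centroid and the mean and SD summarize the control distances. Run a Mann–Whitney test per factor and accept adjusted P < 0.01. Repeat on pluripotency and lineage genes, verifying the direction of change.

Then tabulate cells per factor on both days. Where an early hit has dwindled, don't assume it reverted. The evidence against reversion is modest, so induce that factor alone and see whether pluripotency markers stay low.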